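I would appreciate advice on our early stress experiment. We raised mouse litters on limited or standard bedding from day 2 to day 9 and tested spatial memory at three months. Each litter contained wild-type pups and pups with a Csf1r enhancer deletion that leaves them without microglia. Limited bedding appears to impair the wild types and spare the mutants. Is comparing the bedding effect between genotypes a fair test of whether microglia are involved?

Yes, it is. Extra controls are needed when depletion involves injecting newborns with liposomes, because the vehicle or procedure might combine with stress to create the deficit being rescued. Your mice lack microglia genetically, so the wild types faced no such challenge, and saline groups would add nothing.

Calculate the limited minus standard bedding difference for each genotype and sex. Estimate the bedding by genotype interaction with a confidence interval, accounting for litter. A smaller deficit in mutants supports microglial involvement, provided their unstressed performance leaves room to decline.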